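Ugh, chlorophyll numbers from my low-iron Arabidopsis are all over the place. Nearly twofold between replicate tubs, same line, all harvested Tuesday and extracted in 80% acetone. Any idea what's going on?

My best bet is that the tubs really differ in available iron, since small differences matter a lot near deficiency. Re-extract a few matched leaves from each tub in one batch, or check harvest photos. If the same tubs come out paler, look at the first three causes. If the gap disappears, look at the last two.

1. The pH or iron carryover differed. Measure each tub's pH now, as higher values reduce iron availability. Next time, buffer with 1 mM MES at pH 5.8, acid-wash the tubs, rinse roots at transfer and fill from one batch.
2. Plant number or solution volume differed. Crowded plants can stay greener, probably because each gets less manganese and zinc, which build up during iron starvation and worsen yellowing. Check whether the greener tubs had more plants per litre, and match plant numbers, volumes and solution changes next time.
3. Light or aeration differed. If colour follows shelf position, rotate the tubs and match their airflow.
4. Sampling varied. Young leaves yellow first, so take the same leaf positions, then blot and weigh immediately.
5. Extraction or readings varied. Pellets should have no green left, and extracts should stay cold, dark and capped. Spin again if absorbance at 750 nm exceeds about 0.01, and keep readings at 647 and 664 nm below 1.

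If tubs still disagree, grow everything with sufficient iron, then switch to iron-free solution for about a week, adding 100 to 300 µM ferrozine if trace iron persists. Put every line you're comparing in each tub, so tub differences affect them all equally.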